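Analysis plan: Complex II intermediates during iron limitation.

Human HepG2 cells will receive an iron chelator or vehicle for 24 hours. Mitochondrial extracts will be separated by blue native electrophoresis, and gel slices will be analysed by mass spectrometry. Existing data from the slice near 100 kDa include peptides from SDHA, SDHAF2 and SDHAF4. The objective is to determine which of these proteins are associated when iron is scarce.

Slices will be assigned against verified, reconstituted complexes and dilutions of each isolated component on the same gel. Mass totals will not determine identity, since unstructured SDHAF4 can retard complexes and enter unrelated slices as self-oligomers. Provided that SDHA complexes containing SDHAF4 migrate around 150 kDa, the 100 kDa slice will be scored as probable SDHA–SDHAF2, with possible free SDHA and inferred independent SDHAF4 oligomers. Membrane-protein candidates will be excluded only under matched detergent and lipid conditions. Because reports differ, the analyst must confirm these positions locally.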